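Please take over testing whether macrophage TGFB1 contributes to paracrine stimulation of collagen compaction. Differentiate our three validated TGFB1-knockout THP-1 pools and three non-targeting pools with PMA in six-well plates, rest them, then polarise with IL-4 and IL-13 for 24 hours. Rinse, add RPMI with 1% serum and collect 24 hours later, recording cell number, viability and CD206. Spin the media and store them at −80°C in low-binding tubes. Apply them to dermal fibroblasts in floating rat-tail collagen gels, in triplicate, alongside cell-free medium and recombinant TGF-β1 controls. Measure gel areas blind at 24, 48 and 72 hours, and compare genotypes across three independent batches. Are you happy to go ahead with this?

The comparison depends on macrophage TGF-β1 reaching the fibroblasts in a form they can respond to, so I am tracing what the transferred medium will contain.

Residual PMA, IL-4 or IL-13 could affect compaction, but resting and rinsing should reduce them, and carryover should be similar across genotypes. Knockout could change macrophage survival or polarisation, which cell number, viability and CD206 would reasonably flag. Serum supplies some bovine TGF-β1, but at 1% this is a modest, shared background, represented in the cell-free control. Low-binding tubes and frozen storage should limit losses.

Will the genotypes still differ in medium collected on the second day? Late collection can erase a difference that depends on transient secretion, such as the early TNF-α release of M1 macrophages. These cells are polarised with IL-4 and IL-13, though, and TGF-β1 secretion continues after a medium change. Non-targeting pools should replenish it while validated knockouts cannot.

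Much of that protein will be latent, but whether the secreted material stimulates fibroblasts without our help is part of the question, so untreated medium is the appropriate test. The recombinant control shows that the fibroblasts can respond, and three time points should expose any ceiling in compaction. I would read a null as no detectable contribution in this assay.

I will run the experiment as written, comparing the three pools per genotype across three batches. If knockout media give less compaction with comparable macrophage numbers, viability and CD206, that supports a role for TGFB1 in paracrine stimulation.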